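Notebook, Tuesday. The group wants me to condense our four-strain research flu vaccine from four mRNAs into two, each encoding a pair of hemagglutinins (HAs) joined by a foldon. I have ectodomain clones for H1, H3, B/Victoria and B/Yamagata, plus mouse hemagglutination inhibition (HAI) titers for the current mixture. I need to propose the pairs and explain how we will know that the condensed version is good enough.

The natural first try is to pair the two A strains on one chain and the two Bs on the other. That forces one B HA into second place, however, where its HAI response can be poor. Swapping the Bs would still leave one downstream. Nor can I count on flanking foldons or a longer linker to rescue it.

So each B gets its own chain and sits immediately after the signal peptide. I will draw up Victoria followed by H3, and Yamagata followed by H1, since A HAs tolerate following B. Each junction gets a foldon between glycine-rich linkers, with a long linker after it. Any later addition goes on the C-terminal end.

Once I see full-length secretion, I will run the pair against the four-mRNA mixture in mice and assay all four strains. For each, I will report 2^d with its confidence interval, where d is mean log2 HAI for the fusions minus that for the mixture. That check matters because the evidence comes from just one Victoria strain, and I am extending it to Yamagata as a precaution.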